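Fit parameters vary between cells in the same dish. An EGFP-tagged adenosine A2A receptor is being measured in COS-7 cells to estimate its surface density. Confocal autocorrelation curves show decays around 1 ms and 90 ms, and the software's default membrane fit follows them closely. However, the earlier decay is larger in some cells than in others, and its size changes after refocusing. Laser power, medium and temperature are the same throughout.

The likely cause is receptor diffusing on intracellular membranes within the roughly 2 µm depth of the focus. Refocusing changes how much of it you see. A default fit that treats this decay as blinking yields too large a dark fraction and too many surface receptors. No cleaved EGFP is needed for this to happen.

To confirm, open the pinhole to double its diameter and measure the same cells again. Molecules take longer to leave the enlarged volume, so a diffusive decay moves to longer lags. A decay that does not move should remain a photophysical term.

To correct a diffusive decay, select a model with one 2D and one 3D component:

G(τ) = G∞ + (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τ2D) + f/((1 + τ/τ3D)√(1 + τ/(s²τ3D)))].

Lock the axial-to-lateral ratio s to its calibrated value. Start the dark-state time τT between 5 and 10 µs, and hold it well short of τ3D. Report f as the amplitude share of "fast intracellular diffusion." Avoid naming vesicles as the carrier, because the evidence is indirect and the motion is rather quick for their size.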